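A dendrite can admit more calcium when its N-type calcium channels are blocked. Those channels normally activate potassium channels that end the voltage spike, so blocking them widens the spike and lets calcium in by other routes.

Similarly, aminooxyacetate, intended to stop bacteria making hydrogen sulfide, can increase the gas that cultures release. It probably inhibits related enzymes that consume sulfide, while other producers carry on. In both cases, a second effect opposes the intended one.

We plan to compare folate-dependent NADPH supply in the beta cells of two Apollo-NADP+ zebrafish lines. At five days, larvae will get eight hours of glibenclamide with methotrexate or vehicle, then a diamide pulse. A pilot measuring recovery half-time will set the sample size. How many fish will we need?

That calculation trusts one drug to remove one process, yet an opposing action can shrink the difference to nothing. Like the extra calcium routes and sulfide consumers, NADP+ synthesis feeds the readout. Prolonged methotrexate possibly inhibits NAD kinase, preventing formation of the NADP+ that would otherwise stay oxidised. The pilot would suggest a negligible effect in both lines.

More fish cannot restore a response that co-treatment erases. Stress the pilot fish with 20 µM glibenclamide for eight hours, adding 50 µM methotrexate for just the last. This lowers the recovery plateau without detectably altering half-time, so start with 10 to 15 per group and calculate numbers from the plateau deficit and its scatter.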